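One measurement cannot separate two things that happen to give the same value, and the familiar one usually gets the credit. Beer made from fungus-infected malt contains a compound with exactly the mass of a well-known plant amide. It is an isomer, with one oxygen placed elsewhere, and its distinctive fragments and separation from the authentic amide give it away.

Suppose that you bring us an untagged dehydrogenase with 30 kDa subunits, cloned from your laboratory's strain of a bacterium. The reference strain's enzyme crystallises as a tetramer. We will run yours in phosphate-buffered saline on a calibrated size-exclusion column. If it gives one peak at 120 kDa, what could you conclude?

You could report an apparent mass, with provisional stoichiometry. Elution volume is your single value, and the crystal tetramer is the familiar candidate. Unlike the isomers, your alternatives differ in mass, but the column responds to hydrodynamic size. Compact or dissociating assemblies read low, so you could be undercounting subunits.

A hexamer can elute like the expected tetramer, and one cysteine that differs between strains can change the assembly. Before booking, align your sequence with the crystallised one and run SDS-PAGE with and without reductant. Then request native mass spectrometry in volatile buffer at 1, 5 and 25 µM, with and without DTT if disulfide-linked dimers appear. Ask us to confirm the masses by mass photometry.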